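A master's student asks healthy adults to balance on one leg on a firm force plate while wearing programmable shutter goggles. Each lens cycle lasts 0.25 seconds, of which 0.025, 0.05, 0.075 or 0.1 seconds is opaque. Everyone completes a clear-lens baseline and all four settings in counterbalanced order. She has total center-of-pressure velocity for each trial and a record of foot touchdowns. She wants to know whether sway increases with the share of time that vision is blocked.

**Question 1. Can she treat the settings as an ordered dose of occlusion?**

Yes. Goggle levels lose that interpretation when the clear interval is fixed and the opaque interval grows, because darker levels then flicker more slowly. Here every cycle lasts 0.25 seconds, so frequency is 1 / 0.25 = 4 Hz throughout. Dividing opaque time by cycle time gives 10%, 20%, 30% and 40% occlusion. Differences among these settings cannot come from flicker rate, and an ordinary dose-response analysis is appropriate.

**Question 2. How should she carry out that analysis?**

First, she averages each person's valid trials at each setting. Next, she calculates percent change as 100 × (setting velocity − baseline velocity) / baseline velocity and plots it against occlusion. She then fits a mixed model with occlusion as a numerical predictor and a random intercept for participant, adding random slopes if the data support them. She reports the change per ten percentage points of occlusion, with a confidence interval and a two-sided test. The clear-lens trial serves as the reference, and the slope is fitted across the four flickering settings.

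She finishes with routine checks. She inspects residuals and setting means for curvature, looks at raw velocities for unusual baselines, and checks whether trial order or repeats after touchdowns alter the estimate.

**Question 3. What could she conclude from a clearly positive slope?**

She could conclude that, at 4 Hz, blocking vision for more of each cycle increases sway across the range of 10% to 40% in healthy adults performing this stance. If the setting means rise steadily, she can also describe the settings as progressively harder. As with any regression, the conclusion covers the range and task she tested. She needs no additional frequency conditions to answer her question.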